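Dear student,

One part of a system can conceal what the others are able to do. In an enhancer, a stretch of DNA controlling a gene, mutating one site may silence expression. That site looks like an activator's, yet it may merely block a repressor. Mutate the repressor's site too, and expression returns.

Likewise, a receptor displayed on yeast can show poorly until a short greasy segment is trimmed away. The segment probably causes clumping inside the cell, so the untrimmed construct understates how well the remainder can display.

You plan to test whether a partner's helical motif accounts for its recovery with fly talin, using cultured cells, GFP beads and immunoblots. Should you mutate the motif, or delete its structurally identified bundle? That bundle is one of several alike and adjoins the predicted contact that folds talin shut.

Deletion alters a piece that may govern its neighbours, so its effect mixes lost function with lifted restraint. Your bundle could resemble the greasy segment in hiding capacity, and the enhancer site in acting through other sites. Persistent binding might then persuade you that the motif is irrelevant.

Mutate the motif. Deleting a real site in talin can increase recovery, possibly because newly exposed bundles outweigh it, so suspect a low, masked wild-type baseline in flies too. Replace the motif's most buried hydrophobic residues with alanine, leaving talin intact. Over three experiments normalised to captured bait, motif-dependent binding should fall towards the tag-only level.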